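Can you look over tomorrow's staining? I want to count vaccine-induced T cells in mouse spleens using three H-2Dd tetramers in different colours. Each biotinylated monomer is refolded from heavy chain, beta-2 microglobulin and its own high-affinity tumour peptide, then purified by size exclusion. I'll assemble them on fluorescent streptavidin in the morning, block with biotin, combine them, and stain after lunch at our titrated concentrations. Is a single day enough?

A single day is enough for these reagents.

H-2Dd tetramers need an extra night when they start out empty, held by the chaperone TAPBPR, and receive their peptide afterwards. On that route, an hour with peptide leaves chaperone that exhaustive washing doesn't remove, and staining is weaker, although the evidence comes from one peptide. Such tetramers are loaded overnight, washed, checked by SDS-PAGE for loss of TAPBPR, and tested for peptide exchange before they are mixed.

Your monomers are refolded around their peptides, and TAPBPR is never part of the preparation. The grooves are already filled when you add streptavidin. There is no loading step to extend, no chaperone band to look for, and no leftover chaperone to catalyse swapping between colours.

Assemble each tetramer separately as you normally do, block the free streptavidin sites with biotin, and then combine them. Include your usual irrelevant-peptide control, and stain tomorrow afternoon at the concentrations you have already titrated.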